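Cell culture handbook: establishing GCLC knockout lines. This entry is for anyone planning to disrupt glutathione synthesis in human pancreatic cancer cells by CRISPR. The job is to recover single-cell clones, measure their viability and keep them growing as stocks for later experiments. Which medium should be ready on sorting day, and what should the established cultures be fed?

1. Prepare medium containing freshly dissolved 3 mM reduced glutathione and 100 µM β-mercaptoethanol, because together they largely prevent these knockouts from dying.
2. Sort directly into it. Unsupplemented cells die by a partly caspase-dependent route, and vitamin E, the obvious protection against ferroptosis, fails to stop this.
3. Check your line, since findings vary between laboratories. Replace both supplements with 10 µM vitamin E in spare wells and read propidium iodide after 72–96 hours against supplemented and unsupplemented wells.
4. Expect vitamin E to fail, and on that result keep both supplements in every feed.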